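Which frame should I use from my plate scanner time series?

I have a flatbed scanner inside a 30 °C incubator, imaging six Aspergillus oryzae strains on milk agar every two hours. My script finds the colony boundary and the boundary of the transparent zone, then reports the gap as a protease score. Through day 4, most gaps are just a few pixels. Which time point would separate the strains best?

Possibly none of them. Early frames catch little accumulated enzyme, and in later ones the mycelium can be covering the agar it has cleared. Frequent scanning fixes neither problem.

Run fresh plates for 3 days at 30 °C and scan them. Then bag them against drying, refrigerate at 4 °C for 7 days, and scan again. Growth essentially stops, but protease already released keeps working outward, letting the halo emerge. Overlay the scans to confirm that the colonies stopped, and score the final image as half the difference between clearing and colony diameters.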